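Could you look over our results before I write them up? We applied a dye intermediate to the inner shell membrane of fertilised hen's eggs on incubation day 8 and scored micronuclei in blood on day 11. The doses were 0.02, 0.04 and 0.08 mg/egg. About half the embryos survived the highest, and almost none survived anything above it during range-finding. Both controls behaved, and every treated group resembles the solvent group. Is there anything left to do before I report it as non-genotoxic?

Yes, retest with one application on day 9. Your embryos die far below 1 mg/egg, possibly before the dose is high enough to induce micronuclei. Benzo[a]pyrene gives a false negative this way. Embryos one day older may tolerate roughly two to ten times more.

Begin with fresh range-finding on day 9, going beyond 0.8 mg/egg if solubility permits. This matters most, because keeping your present doses would waste any added tolerance. The new top dose must leave at least 40% of embryos viable.

Run three or more doses up to that limit alongside solvent and positive controls, with up to 18 eggs in toxic groups. Still collect blood on day 11, score 1,000 erythrocytes from each of six viable eggs per group, and apply your usual validity and significance criteria.

Don't spread treatment over days 8, 9 and 10, which can deliver more compound but has no demonstrated detection advantage. Support for day 9 comes from few compounds, so let your range-finder show whether yours is better tolerated, and report both schedules.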